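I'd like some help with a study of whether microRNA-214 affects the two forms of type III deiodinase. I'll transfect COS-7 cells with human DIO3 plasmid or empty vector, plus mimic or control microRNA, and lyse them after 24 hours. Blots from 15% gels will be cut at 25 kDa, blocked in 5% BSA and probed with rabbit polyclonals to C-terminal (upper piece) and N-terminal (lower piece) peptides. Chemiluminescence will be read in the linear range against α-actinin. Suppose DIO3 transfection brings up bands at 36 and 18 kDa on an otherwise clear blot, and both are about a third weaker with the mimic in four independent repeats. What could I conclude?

I'll start with what the two bands should be. DIO3 is a selenoprotein, so its internal UGA codon can either direct selenocysteine insertion or end translation. That gives a full-length protein near 36 kDa and an N-terminal fragment near 18 kDa. Cutting at 25 kDa separates them comfortably, and each piece gets an antibody whose epitope should be present.

Could the polyclonals be detecting COS-7 proteins at those sizes? A comigrating protein would have to supply a substantial part of each signal to distort the measurement, and it would then show in the empty-vector lanes. Here the bands appear with DIO3 transfection on an otherwise clear blot, so I can dismiss that. Even a faint, constant background would only make the reduction look slightly smaller.

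I also wonder whether the mimic could reduce plasmid delivery or expression generally, since α-actinin corrects only for loading. It would need to do so by about a third, consistently, relative to a control microRNA transfected in the same way. With matched amounts and chemistry, I think that is less likely than repression of DIO3, and a co-expressed marker would check it. Because both forms come from one message, I would also expect repression to lower them together, as it does here.

I would conclude that the miR-214 mimic lowers both plasmid-encoded forms of DIO3 by about a third in COS-7 cells at 24 hours, with no evident preference for either. That fits reduced abundance or translation of their shared mRNA and gives no sign of altered selenocysteine insertion. I can compare the fractional changes, but not the absolute amounts of the two forms, because the antibodies differ. To claim direct targeting, I would mutate the predicted miR-214 site in the 3′ UTR, preserving the selenocysteine insertion element, and look for loss of repression.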